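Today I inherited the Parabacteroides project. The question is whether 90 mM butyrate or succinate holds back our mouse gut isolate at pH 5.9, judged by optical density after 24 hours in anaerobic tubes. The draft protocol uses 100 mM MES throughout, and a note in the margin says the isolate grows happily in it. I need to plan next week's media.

That margin note only covers MES alone. A tolerated buffer can still amplify an acid's effect or flip its direction. The limited evidence concerns phosphate, so I must check MES myself.

I'll prepare butyrate, succinate and acid-free tubes at 0, 10, 50 and 100 mM MES, using three independent cultures. After blanking, I'll divide each density by its acid-free counterpart at that MES concentration. I want the least MES that keeps pH within 0.3 units, with similar ratios at neighboring concentrations. Any disagreement gets reported by concentration, alongside final pH.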